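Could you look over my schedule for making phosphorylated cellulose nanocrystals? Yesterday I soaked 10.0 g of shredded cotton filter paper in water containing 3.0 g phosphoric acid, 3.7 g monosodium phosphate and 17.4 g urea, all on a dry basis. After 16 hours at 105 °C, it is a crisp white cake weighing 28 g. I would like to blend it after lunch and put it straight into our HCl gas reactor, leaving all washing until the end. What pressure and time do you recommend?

Put the cake back in the ventilated oven until its mass nearly stops falling, which usually takes two to three days in total. Unwashed, partly cured cellulose turns black almost as soon as HCl gas reaches it, even at room temperature, and washing will not rescue it.

Your cake looks ready because water leaves first, while urea decomposes slowly at 105 °C. You began with 34.1 g of solids, so losing the urea should leave a little over 16.7 g. You have about 11 g to go.

Plot the weight morning and evening. Expect a straight decline until around hour 36, then a slower loss of labile products until around hour 55. Budget 72 hours, but stop at the plateau, since excess heating acidifies and browns the cake.

Next, blend it, let it absorb about 6% moisture from the air, and gas a pinch. Nobody knows how much residue is tolerable, so keep curing if that pinch blackens. Otherwise, run four hours at about 1.1 bar, flush, suspend, neutralize to pH 6.5, wash below 50 µS/cm and microfluidize.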